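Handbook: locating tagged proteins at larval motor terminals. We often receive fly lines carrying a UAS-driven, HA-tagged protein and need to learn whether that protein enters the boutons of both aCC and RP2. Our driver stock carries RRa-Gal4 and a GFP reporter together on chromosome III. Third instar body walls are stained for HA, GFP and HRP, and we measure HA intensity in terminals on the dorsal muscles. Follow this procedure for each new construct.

1. Plan for two copies of the driver-reporter chromosome, D, in the dissected animal. A simple outcross leaves one, which generally shows only aCC on muscle 1. Two add RP2 and muscles 2, 9 and 10. Otherwise, poor expression can resemble exclusion from RP2 boutons.
2. For a construct U on chromosome II, make U/U; D/D with double balancers and mate it to D/D, so both parents contribute D.
3. For a construct on III, recombine it onto D in females, because males lack meiotic recombination. Verify all transgenes, then mate to D/D.
4. Use Tubby or fluorescent balancers, because adult markers cannot identify the right larvae.
5. Use D/D controls lacking the construct, so driver and reporter doses match.
6. Stain a trial batch at the working age and temperature, and note how often each muscle has GFP-positive terminals. The copy number rule comes from qualitative imaging of one stock, and experience elsewhere varies.
7. Confirm HA in each cell body, finding RP2 posterior to aCC, and measure only traceable boutons, because other neurons share these muscles.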